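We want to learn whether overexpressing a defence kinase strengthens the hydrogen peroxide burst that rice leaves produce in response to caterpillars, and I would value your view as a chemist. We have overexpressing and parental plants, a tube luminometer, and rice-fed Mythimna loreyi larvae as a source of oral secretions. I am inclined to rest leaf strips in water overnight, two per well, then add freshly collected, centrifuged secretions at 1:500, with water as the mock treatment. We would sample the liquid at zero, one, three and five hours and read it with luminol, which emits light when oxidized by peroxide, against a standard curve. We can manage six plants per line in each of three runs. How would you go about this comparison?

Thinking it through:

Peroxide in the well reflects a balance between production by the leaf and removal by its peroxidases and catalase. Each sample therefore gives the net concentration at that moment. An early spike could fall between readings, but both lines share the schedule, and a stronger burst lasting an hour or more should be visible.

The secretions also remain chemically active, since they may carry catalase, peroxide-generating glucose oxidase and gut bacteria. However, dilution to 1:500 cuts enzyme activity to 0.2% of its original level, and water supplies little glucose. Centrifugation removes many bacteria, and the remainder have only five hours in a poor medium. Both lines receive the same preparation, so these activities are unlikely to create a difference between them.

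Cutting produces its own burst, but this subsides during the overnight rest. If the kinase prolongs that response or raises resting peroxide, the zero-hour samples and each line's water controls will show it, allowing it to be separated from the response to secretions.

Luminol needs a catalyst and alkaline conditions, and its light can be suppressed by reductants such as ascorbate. Regurgitant from rice-fed larvae may well contain such compounds, and buffering does nothing to remove them. The relevant comparison is with the peroxide, which may be only micromolar, so I cannot assume that 500-fold dilution is enough. Whether it is enough cannot be calculated from these details. Limited experimental evidence indicates that crude Mythimna loreyi secretions dim the reaction at that strength, sometimes so much that responding strips appear silent. Small molecules seem responsible, since dialysed material interferes less and still provokes a burst.

Dialyse the centrifuged secretions overnight in cold water with a 3.5 kDa cut-off, then treat the strips with what stays inside, at 1:100. Read at zero, one, three and five hours, and compare the lines after subtracting each plant's mock. Before committing plants, spike water, crude and dialysed secretions with 2 µM peroxide, and dialyse longer if recovery remains poor. I expect this to reveal the burst, with the limitation that responses to small elicitors will go untested.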